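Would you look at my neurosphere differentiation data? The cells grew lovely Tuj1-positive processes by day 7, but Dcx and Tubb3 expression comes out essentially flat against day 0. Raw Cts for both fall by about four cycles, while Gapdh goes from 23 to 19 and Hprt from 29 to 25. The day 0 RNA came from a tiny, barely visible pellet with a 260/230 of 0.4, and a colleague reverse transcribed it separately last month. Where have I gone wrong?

Your day 0 sample is the likeliest culprit. Both references shifted four cycles too, suggesting roughly 16-fold less amplifiable cDNA from overestimated RNA, guanidine carryover or the separate reverse transcription. A uniform loss should normalize out, but this baseline is too compromised to trust.

Run a fivefold dilution of that cDNA. A shift well below 2.3 cycles indicates inhibition, while a normal shift points to low input or poor reverse transcription. Then collect three larger day 0 pellets, column purify with an extra wash, quantify by fluorescence and reverse transcribe equal amounts alongside day 7, including no-RT controls.

If expression stays flat, stain freshly plated spheres and count Tuj1-positive cells at both ages. Large spheres often already contain young neurons, which can grow processes without making more transcript.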